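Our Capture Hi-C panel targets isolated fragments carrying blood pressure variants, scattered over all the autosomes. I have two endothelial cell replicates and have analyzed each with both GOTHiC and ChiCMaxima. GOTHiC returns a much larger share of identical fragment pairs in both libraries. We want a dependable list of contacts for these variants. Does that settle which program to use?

Best answer: No. Expect roughly 50% exact agreement from GOTHiC and below 10% from ChiCMaxima, but agreeing more need not mean finding better loops. Scattered baits, like promoter baits, sample ligation products thinly, so one loop often lands several fragments apart in two libraries. Plot each call's distance to its closest same-bait counterpart in the other replicate, pick a cutoff (typically 20 kb), and apply it to both programs. Agreement will rise, although you lose single-enhancer resolution. Labs disagree about caller performance, so check both lists for enrichment at active chromatin yourself.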